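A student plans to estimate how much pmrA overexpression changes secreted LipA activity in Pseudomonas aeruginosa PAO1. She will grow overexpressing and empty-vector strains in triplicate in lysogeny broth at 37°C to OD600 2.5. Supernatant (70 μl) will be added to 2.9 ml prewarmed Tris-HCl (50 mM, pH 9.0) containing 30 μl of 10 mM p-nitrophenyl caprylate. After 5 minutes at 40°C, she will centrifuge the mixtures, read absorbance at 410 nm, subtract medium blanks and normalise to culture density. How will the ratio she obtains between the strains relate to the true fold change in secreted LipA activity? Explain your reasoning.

LipA hydrolyses p-nitrophenyl caprylate to release p-nitrophenol, which is almost entirely in its yellow, ionised form at pH 9. While only a small fraction of the substrate has been used, the gain in A410 is proportional to the amount of active enzyme. Here the substrate is about 0.1 mM, enough for an absorbance of roughly 1.8 in a 1 cm cuvette, so readings of a few tenths are suitable. Medium blanks remove broth colour and spontaneous hydrolysis, centrifugation removes turbidity, and dividing by OD600 gives activity per unit biomass.

Could other esterases distort the comparison? They would have to supply a substantial share of the supernatant activity. However, EstA is anchored in the outer membrane and is mostly removed with the cells, while the second secreted lipase, LipC, is normally weakly expressed. LipA should dominate, and a small shared background would change little. For illustration, a background making up 10% of the control signal would turn a true threefold increase into 2.8-fold.

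Her ratio should therefore be a good approximation of the true fold change in secreted LipA activity.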